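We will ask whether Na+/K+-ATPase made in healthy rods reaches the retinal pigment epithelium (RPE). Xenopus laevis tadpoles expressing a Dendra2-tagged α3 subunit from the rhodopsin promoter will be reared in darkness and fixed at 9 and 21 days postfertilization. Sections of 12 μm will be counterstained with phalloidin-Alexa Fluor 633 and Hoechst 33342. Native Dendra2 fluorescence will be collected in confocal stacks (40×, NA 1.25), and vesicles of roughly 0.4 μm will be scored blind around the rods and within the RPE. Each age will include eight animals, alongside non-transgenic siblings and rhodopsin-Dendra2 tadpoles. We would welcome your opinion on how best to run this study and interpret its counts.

Unconverted Dendra2 is a green fluorophore of broadly similar brightness to EGFP, and it remains fluorescent after ordinary formaldehyde fixation and cryosectioning. The rhodopsin promoter drives strong expression in rods, where the tagged pump should lie mainly in the inner segment plasma membrane. Dendra2 within the RPE therefore marks material made in rods.

Could a small vesicle carry too little tag to be seen? A 0.4 μm vesicle has about 0.5 μm² of membrane. At a rough density of a few hundred tagged pumps per μm², it would hold a hundred or more fluorophores in a nearly diffraction-limited spot, which is within reach of a confocal at NA 1.25. Put another way, it should be about as bright as a similar patch of the membrane it came from. If inner segment outlines are clear, vesicles would have to largely exclude the pump to go unseen. Native fluorescence is suitable, and antibody amplification is unnecessary.

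Keep acquisition settings constant between pump transgenics and their non-transgenic siblings, using the siblings to set the autofluorescence threshold. Collect Dendra2 before Hoechst, because 405 nm light converts it to red. Use phalloidin and orthogonal views to distinguish puncta inside the RPE from those between its apical processes. The rhodopsin-Dendra2 animals should show labelled phagosomes, confirming that ingested rod material is visible there.

Report counts around rods and within the RPE separately, per length of retina, treating each animal as one replicate (eight per group at each age). Counts within the RPE above the sibling background would support transfer of the tagged pump. Background counts in both locations, beside well-labelled inner segments, would indicate that healthy rods shed little or none in such vesicles under these conditions. Since ingested protein is degraded, the counts describe the amount present at fixation. The study can proceed as designed.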